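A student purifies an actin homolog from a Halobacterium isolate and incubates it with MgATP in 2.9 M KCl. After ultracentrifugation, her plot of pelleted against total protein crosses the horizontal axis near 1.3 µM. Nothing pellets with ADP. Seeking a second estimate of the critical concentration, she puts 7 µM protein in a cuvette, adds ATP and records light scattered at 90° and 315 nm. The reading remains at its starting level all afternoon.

Question 1. Does the cuvette result overturn her evidence for assembly?

No. A haloarchaeal actin can form material that pellets but scatters too weakly to register. Its filaments may be short or unstable, although that explanation is unproven. Simply waiting longer is unlikely to help.

Question 2. Which change matters most?

She should introduce a crowding agent to encourage bundling, starting with 17.6% PEG 8000, 3 mM MgATP and three hours at 37 °C. Because support for these conditions is limited to one protein, she should vary the PEG until ATP samples are bright and matched ADP samples remain near background. Protein-free tubes help reveal KCl crystals, which PEG can promote.

Question 3. How does she obtain a defensible number?

She incubates a series from about 0.2 to 7 µM, including several points under 1.3 µM, and checks that the endpoints have stopped changing. She subtracts PEG blanks and fits I = b + m·max(0, C − Cc), where C is total protein and Cc is the critical concentration. It may well lie close to her PEG-free intercept, but crowding can displace it, so she presents both as apparent values.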